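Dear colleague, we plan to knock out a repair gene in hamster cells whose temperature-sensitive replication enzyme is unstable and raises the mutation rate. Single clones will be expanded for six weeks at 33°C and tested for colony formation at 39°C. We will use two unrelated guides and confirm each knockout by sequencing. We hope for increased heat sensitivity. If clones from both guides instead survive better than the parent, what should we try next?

Off-target cutting would be most people's first thought, but unrelated guides are unlikely to hit the same wrong gene.

The clones would, however, share a long expansion while carrying a defect. Under those conditions the least affected cells contribute the most offspring, and the final population understates the harm. Bulk editing with polyethylenimine offers a comparison, since edited cells probably take up more of the toxic reagent and are gradually displaced by their neighbours.

In your clones, the advantage could go to cells that have recovered the replication enzyme. You would see excess survival and might decide that the repair gene is harmful, even if it normally helps. More guides would only repeat the expansion. Recovery of an unstable protein occurs in yeast ligase mutants, probably through suppressors, so I would suspect it here without assuming it.

Make an immunoblot for the mutant enzyme your next experiment. Use the same clones and passages that you score, alongside the parent and a wild-type line. Run a time course at 39°C to find when the parent's enzyme is depleted, and compare all lines then, with a loading control. Clones with restored enzyme cannot tell you how cells manage without it, so withhold any pathway explanation. Re-express the deleted gene and sequence the conditional allele to help distinguish an effect of the knockout from an acquired change. Do this even if the enzyme stays low, because suppressors can also restore activity or bypass the defect.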